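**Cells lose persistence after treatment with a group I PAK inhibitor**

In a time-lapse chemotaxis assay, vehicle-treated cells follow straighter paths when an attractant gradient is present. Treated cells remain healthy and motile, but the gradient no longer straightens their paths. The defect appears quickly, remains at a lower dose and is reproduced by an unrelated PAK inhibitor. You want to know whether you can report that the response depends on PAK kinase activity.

Test whether the defect survives PI3K co-inhibition before reporting this. In fibroblasts, inhibited PAK seems to build up as a scaffold that overstimulates PI3K. Because this gain of function is on target, a second compound, rapid onset or a lower dose cannot exclude it.

Findings vary between labs, so check your cells for increased phospho-AKT relative to total AKT, more cortactin rings and altered spreading. Continue even if phospho-AKT drops, as it does in some cancer lines, because local PIP3 patches remain possible.

Run vehicle, PAK inhibitor, 10 µM LY294002 and both drugs, each with and without attractant gradient, dosing an hour before tracking. Persistence is net displacement divided by path length over equal durations. Subtract the no-gradient value from the gradient value to obtain each response. Verify that co-treatment suppresses excess signalling while PAK stays inhibited.

If LY294002 alone abolishes the response, the test is uninformative. Otherwise, rescue shows that the response can occur without PAK catalysis when PI3K is inhibited. A remaining deficit relative to LY294002 alone supports a direct requirement without proving it.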